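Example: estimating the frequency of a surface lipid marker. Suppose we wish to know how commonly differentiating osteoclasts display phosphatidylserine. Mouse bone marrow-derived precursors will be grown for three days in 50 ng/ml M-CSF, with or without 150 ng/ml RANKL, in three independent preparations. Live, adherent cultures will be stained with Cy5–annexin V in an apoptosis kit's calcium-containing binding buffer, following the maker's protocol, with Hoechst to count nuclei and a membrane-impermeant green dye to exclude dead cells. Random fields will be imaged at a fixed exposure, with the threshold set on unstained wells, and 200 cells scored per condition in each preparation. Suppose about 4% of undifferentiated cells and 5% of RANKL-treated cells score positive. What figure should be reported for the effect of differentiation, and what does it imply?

Let's turn the percentages into counts. We have about 24 positives out of 600 without RANKL and 30 out of 600 with it. Counting error alone puts a rough 95% interval of 2.3 percentage points either side of the difference, and variation between preparations may widen that.

Could we be missing a large positive population? Calcium is supplied, the cells stay attached and unfixed, and our threshold comes from unstained wells, so we are not demanding apoptotic brightness. Annexin V can still miss sparse phosphatidylserine, and a snapshot catches few brief exposures, which limits our claim to detectable display at that moment. Conversely, early apoptotic cells exclude the green dye and may account for some positives, but removing them would only make display rarer still.

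We should report an increase of about one percentage point, from 4% to 5%, with an interval of roughly −1 to +3 points or wider, indistinguishable from no effect. Annexin-detectable phosphatidylserine is uncommon at day three, and differentiation does not appreciably increase its frequency. That leaves open a role for brief or low-level exposure during fusion.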